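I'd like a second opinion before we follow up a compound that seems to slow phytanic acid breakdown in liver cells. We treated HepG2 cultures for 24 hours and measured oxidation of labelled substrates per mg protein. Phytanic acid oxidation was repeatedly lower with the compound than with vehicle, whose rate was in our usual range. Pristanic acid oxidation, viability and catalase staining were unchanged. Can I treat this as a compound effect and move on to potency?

Yes, go ahead. Low α-oxidation with normal catalase and β-oxidation can be built into the cells when the line is IHH, which lacks the import receptor PEX7. You used HepG2, which imports phytanoyl-CoA hydroxylase and suits this assay, so the comparison with vehicle stands.

Run about eight concentrations at constant solvent content, keeping incubations within the linear range. Calculate pmol per hour per mg protein, express each rate as a percentage of vehicle, and fit a concentration-response curve. Repeat on separate days, track viability, and report the IC50 with its confidence interval.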